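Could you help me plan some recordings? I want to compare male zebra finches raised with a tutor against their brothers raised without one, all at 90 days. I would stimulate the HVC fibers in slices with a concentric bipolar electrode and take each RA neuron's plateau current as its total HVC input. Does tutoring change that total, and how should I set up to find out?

Most people would cut straight parasagittal slices, but those may give lower plateaus than a 26° tilt, leaving your totals too small. The gain hasn't been quantified, so try both on a few tutored 90-day males.

Slice one hemisphere straight, and mount the other dorsal side down on a 26° ramp, swapping side and order between birds. Hunt for the best electrode position identically each time, and collect plateau and single-fiber currents from several cells per slice. Reliably higher plateaus with similar single-fiber currents mean you are reaching more inputs. If tilting doesn't help, check the ramp's orientation. Then cut both rearing groups in whichever plane reaches more.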